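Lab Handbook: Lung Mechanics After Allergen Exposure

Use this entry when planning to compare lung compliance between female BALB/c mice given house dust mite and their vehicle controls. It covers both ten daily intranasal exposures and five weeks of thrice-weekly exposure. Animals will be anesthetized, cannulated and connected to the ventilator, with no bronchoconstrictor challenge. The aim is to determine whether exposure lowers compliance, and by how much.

The ventilator produces a compliance value by changing lung volume and relating that change to pressure. Oscillometry uses small oscillations after deep inflations, partial loops inflate lungs that already hold air, and full-range loops inflate lungs emptied of gas. Shortly after exposure in these mice, the first gives nearly normal compliance, the second a slight reduction, and the third a reduction of roughly one third. Stopping after the first two can leave a large deficit undetected.

1. **Designate full-range compliance as the primary outcome.** This choice matters most to whether you detect the loss.

2. **Measure promptly.** Use day one after the ten-day course or day three after the five-week course. Waiting until ten days after the longer course costs about half the deficit.

3. **Collect oscillometry and partial loops first.** They cannot wait until after degassing, which is terminal. Oscillometry describes mechanics at ordinary breathing volumes. Partial loops pick up modest changes, especially in curve shape, after five weeks, but can miss them after ten days.

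4. **Degas under deep anesthesia.** Ventilate with pure oxygen, then seal the airway so that the blood absorbs the gas. A high inflation pressure is no substitute, since partial loops also reach 40 cmH₂O.

5. **Ramp to 40 cmH₂O and deflate to −10 cmH₂O.** This traces the full-range loop from which you obtain volume change per unit of pressure.

6. **Calculate each maneuver's deficit separately.** Use 100 × (control mean − exposed mean) / control mean. The maneuvers measure different quantities, so their values cannot be pooled.

7. **Keep the claim as narrow as the measurement.** Inflamed lungs may reopen poorly after collapse, and a low value is not proof of stiffer tissue or impaired everyday breathing. If the value falls, write that compliance was lower in full-range loops from degassed lungs.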